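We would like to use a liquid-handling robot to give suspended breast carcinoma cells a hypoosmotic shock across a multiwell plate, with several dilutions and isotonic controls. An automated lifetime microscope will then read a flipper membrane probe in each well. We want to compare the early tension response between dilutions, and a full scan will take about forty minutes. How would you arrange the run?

Scanning live would mix up shock strength with time since shock, because the last wells get forty extra minutes to adjust. Have the robot end each exposure with fixative. In suspended MCF-7 cells stained alive, the lifetime increase from swelling remains detectable after prompt paraformaldehyde fixation.

Stagger the additions so that each well of live-stained cells is fixed one minute after dilution. Add wells fixed ten minutes later to look for recovery. Give all wells, including isotonic controls, a final 4% paraformaldehyde for 15 minutes at room temperature. Rinse twice with PBS, settle on poly-L-lysine and image at the equator. From a double-exponential fit, report the component with most photons relative to the fixed controls.

Let a few wells decide whether to commit. Compare 0.5× with 1× PBS, reading half of each live while fixing the remainder. If the live pair fails to separate, sort out staining and acquisition first. If it separates but the fixed pair overlaps or reverses, shock and image live wells one at a time. If 0.5× reads longer in both, run the whole plate with timed fixation.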